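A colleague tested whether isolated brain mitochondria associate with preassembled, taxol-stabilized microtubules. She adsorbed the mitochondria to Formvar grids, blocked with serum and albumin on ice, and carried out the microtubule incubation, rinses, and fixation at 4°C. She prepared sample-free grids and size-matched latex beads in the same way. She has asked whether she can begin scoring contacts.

Yes, she can. A second, warm block is called for when Formvar blocked on ice is later taken to 37°C with tubulin, where the film may hold microtubules and inflate contacts. Her grids stayed cold through fixation, so they were already blocked under the conditions of the assay. A warm serum step would only add a risk of proteolysis.

She should confirm as usual that the sample-free film is nearly bare, then score random fields. A contact fraction higher for mitochondria than for beads would support association.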